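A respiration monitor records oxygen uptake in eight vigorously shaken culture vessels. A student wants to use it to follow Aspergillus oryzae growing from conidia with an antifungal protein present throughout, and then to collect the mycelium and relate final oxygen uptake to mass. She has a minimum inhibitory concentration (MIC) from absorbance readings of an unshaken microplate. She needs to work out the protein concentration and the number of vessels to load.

An MIC describes a protein and a fungus under the conditions of one assay. Aeration, mixing, volume, medium, inoculum and timing may all change in the monitor.

Let Y(c) be the mass harvested per vessel at concentration c. Collecting mass M requires N = M/Y(c) vessels, rounded up. The plate supplies no value of Y, and where Y is zero, no N suffices.

Now write the concentration that stops shaken growth as MIC/k. Dosing at MIC/10 assumes that k is below ten. But for protein added at inoculation, k can be roughly sixty despite richer medium and more conidia, and Y near MIC/130 can be just a twentieth of normal. The search must therefore extend well below MIC/100. Since k is unexplained and rarely measured, she must find her own.

She should load seven twofold dilutions from MIC/16 to MIC/1,024 and one control under the final conditions, weigh the harvests, and shift the range until it brackets partial growth. A reproducible yield then gives N.

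Briefly dosing pregrown mycelium also secures material, but measures the acute response instead.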